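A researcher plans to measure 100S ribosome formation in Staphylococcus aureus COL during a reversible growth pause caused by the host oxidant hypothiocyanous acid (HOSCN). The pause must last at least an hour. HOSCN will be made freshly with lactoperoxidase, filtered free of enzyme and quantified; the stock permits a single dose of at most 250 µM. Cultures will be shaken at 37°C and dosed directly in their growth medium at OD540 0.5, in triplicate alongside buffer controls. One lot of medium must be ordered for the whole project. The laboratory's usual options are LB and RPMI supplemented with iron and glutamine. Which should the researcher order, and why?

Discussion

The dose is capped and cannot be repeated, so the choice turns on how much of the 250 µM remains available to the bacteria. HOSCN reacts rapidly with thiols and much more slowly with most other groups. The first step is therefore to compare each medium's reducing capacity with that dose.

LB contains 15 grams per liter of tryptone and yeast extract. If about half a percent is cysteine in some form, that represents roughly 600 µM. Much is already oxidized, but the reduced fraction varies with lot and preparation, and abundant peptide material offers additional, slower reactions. RPMI has very little reduced thiol and looks safer on paper. But does a thiol inventory predict how long growth stops? The medium also sets the physiology of cells that actively destroy HOSCN, so composition alone cannot rank the two.

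The ranking rests on limited experimental evidence in this strain and could not be reasoned out. COL tends to be more sensitive in LB, where about 135 to 250 µM stalls growth for one to two hours before it recovers. In RPMI with iron and glutamine, even 250 µM does little. The cause is unknown, and the evidence does not extend to other strains.

The researcher should order LB, because RPMI risks giving no usable pause at the highest dose the stock allows. Before the order goes in, one growth comparison in the laboratory's existing media, using the same HOSCN batch at OD540 0.5, would confirm the difference. Viable counts during the pause would show that the cells are stalled and not partly killed.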